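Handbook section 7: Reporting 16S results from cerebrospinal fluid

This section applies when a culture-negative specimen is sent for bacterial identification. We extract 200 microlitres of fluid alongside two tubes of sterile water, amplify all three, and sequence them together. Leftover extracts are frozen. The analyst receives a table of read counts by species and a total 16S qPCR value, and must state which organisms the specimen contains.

Most reagent contaminants are present at roughly one copy per PCR or fewer, so chance decides which reactions receive them. A species missing from the water controls may still come from the kit.

1. Verify that control aliquots separated before amplification share a dominant contaminant. Aliquots separated afterward agree regardless.
2. Delete clusters below 50 reads to reduce noise.
3. Take the top five contaminants from each control. Define C as the highest abundance any of them reaches in the specimen, because background varies between tubes.
4. Accept species exceeding C, since sporadic contaminants seldom climb that high.
5. Label species between 0.2 × C and C "likely" only when no control contains them. Strays occasionally reach this band.
6. Omit anything lower, as it is indistinguishable from background.
7. Where no consistent dominant contaminant is available, accept species directly only if qPCR shows substantial load. Otherwise, require recurrence across replicate PCRs, unexplained by controls, because chance arrivals rarely repeat.

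The factor 0.2 rests on limited evidence. Check it against a diluted, staggered mock community with each reagent lot.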